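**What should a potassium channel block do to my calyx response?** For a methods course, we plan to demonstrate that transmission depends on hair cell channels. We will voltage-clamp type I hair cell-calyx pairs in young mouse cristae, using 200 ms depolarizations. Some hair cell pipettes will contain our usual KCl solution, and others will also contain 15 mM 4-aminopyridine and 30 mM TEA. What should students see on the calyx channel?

**Best answer:** Your inhibitors close the biological route, but the source of the signal stays beside the target, along with the force that moves it. An inhibitor can't stop traffic that goes around its site of action, so any bypass will look like a drug-resistant mechanism.

With intact pairs, expect the blockers to nearly abolish the evoked currents in both cells. With a failed hair cell seal, you may instead get a substantial calyx current that grows with the command and has both a quick and a slow phase. That probably comes from K+ leaving the pipette directly, with no channels to cross. Students could conclude that transmission doesn't need hair cell channels, and a failed control pair could fool them just as well.

Display the unsubtracted hair cell trace beside the calyx trace. For every block, have them find membrane capacity transients during ±10 mV steps around −100 mV. Controls must also show voltage-gated activation and tails. The drugs suppress those, so in treated cells rely on the transients and a resistance above roughly 100 MΩ.

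Then have them look for two marks of the artifact in the calyx: equal on and off jumps, and a slow time constant within about 10% of its response to its own +10 mV step. They should throw out failed sweeps before comparing the two solutions.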